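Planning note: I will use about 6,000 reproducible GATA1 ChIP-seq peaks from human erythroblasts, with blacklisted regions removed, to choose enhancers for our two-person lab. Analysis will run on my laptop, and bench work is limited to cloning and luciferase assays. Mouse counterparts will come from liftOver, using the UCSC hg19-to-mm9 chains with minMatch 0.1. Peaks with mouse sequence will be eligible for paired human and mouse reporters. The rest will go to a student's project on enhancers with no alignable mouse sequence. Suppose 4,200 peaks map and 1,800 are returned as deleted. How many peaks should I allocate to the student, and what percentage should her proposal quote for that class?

The arithmetic gives 1,800 of 6,000 peaks, or 30%. Assigning them all to the student assumes that the coordinates are correct, that the threshold is permissive, and that absence from the chains means absence of alignable mouse sequence.

The first two assumptions are reasonable. A 70% mapping rate is well above the roughly 40% of the human genome that aligns to mouse, which argues against a build mismatch. A minMatch of 0.1 is lenient, and peaks that overlap too little are reported separately as partially deleted. Reproducibility and blacklist filtering make wholesale peak artefacts unlikely.

The third assumption is weaker. LiftOver performs no alignment and only consults a precomputed, filtered one. Consider an enhancer retaining a short core of GATA and E-box sites within rapidly diverging sequence. A genome-wide search can miss that core because it lacks a seed match or scores too low, leaving a gap in the chain. The peak is returned as deleted, although a sensitive search of the few kilobases between its mapped flanks could find the counterpart. Gaps in the old mm9 assembly can produce the same label. Many of the 1,800 will be real primate insertions or rodent losses, but the output does not say how many, and luciferase assays would never expose the mistake. The student could build her project on an enhancer that belongs among the paired reporters.

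The necessary check fits on a laptop. For each deleted peak, lift the nearest alignable flanks, extract the intervening interval from a current mouse assembly, and align the peak locally with sensitive settings, using shuffled sequences to set the score threshold. Convincing hits join the paired set, while intervals with assembly gaps or inconsistent flanks remain unresolved.

Allocating all 1,800 risks overstating the class by an unknown amount. The student should receive the N peaks that still lack a match in a resolved interval, and quote 100 × N/6,000 percent as having no detectable alignment. Until then, 30% is only the fraction that failed liftOver, and an approximate ceiling.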